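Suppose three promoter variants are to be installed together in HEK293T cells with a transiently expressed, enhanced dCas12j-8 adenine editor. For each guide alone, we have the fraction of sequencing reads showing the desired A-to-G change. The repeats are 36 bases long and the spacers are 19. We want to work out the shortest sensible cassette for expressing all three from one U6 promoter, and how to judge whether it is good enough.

Edited reads reflect functional guides in cells, however those guides arise. The RuvC requirement for processing in vitro therefore cannot establish a need for tRNAs or ribozymes, and this editor can work without them. Start with repeats and spacers alone: 3 × (36 + 19) + 7 = 172 bases before cloning ends.

Editing also depends on sharing the editor, so use mixed single-guide plasmids as the reference, with editor and total guide DNA unchanged. Since precedent is sparse, calculate R = array editing ÷ mixture editing at each site. Only an R reproducibly below one justifies trying processing elements.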